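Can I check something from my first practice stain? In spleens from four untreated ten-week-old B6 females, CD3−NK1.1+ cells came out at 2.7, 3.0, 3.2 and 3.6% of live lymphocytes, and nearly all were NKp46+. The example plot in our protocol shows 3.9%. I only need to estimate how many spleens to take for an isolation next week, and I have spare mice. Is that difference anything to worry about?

No, that's nothing to worry about. Your values average about 3.1%, comfortably within the usual 2 to 4% or so for young B6 spleens, and nearly all being NKp46+ supports your gate. The protocol plot is just one example.

For planning, a spleen typically gives 50 to 100 million leukocytes, so expect roughly 1.5 to 3 million NK cells before isolation. Allowing for losses, I'd budget on 0.5 to 1 million purified cells per spleen, using the lower figure for a first attempt. If you need 2 million, for example, take four spleens, or five for a comfortable margin.

Count the pooled suspension before isolation so you can scale the reagents, and save a small aliquot to stain alongside the purified cells. That gives you your own purity and recovery figures for next time.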